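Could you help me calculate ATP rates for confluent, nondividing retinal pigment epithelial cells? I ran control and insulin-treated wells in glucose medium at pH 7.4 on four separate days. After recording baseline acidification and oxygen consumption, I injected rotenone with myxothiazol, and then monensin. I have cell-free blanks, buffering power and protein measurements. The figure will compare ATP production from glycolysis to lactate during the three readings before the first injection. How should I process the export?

Use the standard calculation, correcting for the blanks, buffering and respiratory acid. The data you already have are enough.

Extra controls become necessary when acidification after respiratory inhibitors and monensin is used to estimate maximum capacity. In that state even sugar-free cells can give a signal, so matched sugar-free wells are needed to judge the overstatement. Your figure uses readings taken before any injection. A background measured after the drugs does not apply to them, and subtracting it would bias your rates downward.

1. Check that the three baseline readings are steady. Subtract the corresponding cell-free values, then average acidification and oxygen consumption for each well.
2. Divide acidification in mpH/min by the buffering power of your medium in mpH/pmol H⁺. This gives total proton production in pmol/min.
3. Subtract the oxygen consumption remaining after rotenone and myxothiazol from baseline oxygen consumption. The difference is the mitochondrial rate, in pmol O₂/min.
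4. Multiply that rate by 0.95, the approximate factor for glucose at pH 7.4, and subtract the product from total proton production. Give this step the most care, because your cells were respiring at baseline and their CO₂ contributed acid. Use each well's own oxygen data, in case insulin changed respiration.
5. Convert the remainder at one ATP per proton and divide by protein to obtain pmol ATP/min/µg. Nondividing cells supplied with glucose fit the assumptions of this conversion.
6. Average replicate wells for each condition on each day. Calculate the difference between insulin and control within each day, and report its mean and confidence interval across the four days.

Label the result as baseline ATP production from glycolysis to lactate, and give the buffering power and respiratory factor in your methods. The monensin readings play no part in this figure.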